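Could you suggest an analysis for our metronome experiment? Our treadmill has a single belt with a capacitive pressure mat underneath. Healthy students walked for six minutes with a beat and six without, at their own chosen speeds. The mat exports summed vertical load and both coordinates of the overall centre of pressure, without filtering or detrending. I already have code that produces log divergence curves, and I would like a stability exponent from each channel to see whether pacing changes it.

Start by plotting many strides of each curve, extending the axis until it flattens. Your mat measures essentially the same quantities as a force plate, where the quick rise takes about 0.5–0.75 stride for load, 1.5–2 strides for the sideways coordinate and longer for the lengthwise one. You cannot infer this from rhythm, since the lengthwise coordinate cycles every step yet settles last. The customary one-stride fit would probably run past the first bend and miss the other two. Those figures were judged by eye on other equipment, so check them against your plots.

Using equal stride counts, rescale each curve as q(t) = [y(t) − y(0)] / [max(y) − y(0)]. Mark where q first reaches 0.1 and 0.9. Fit the original y(t) between those marks to obtain the exponent per stride.

Make sure each line covers the quick rise, because this approach fails when gradual creep provides most of the height. It offers consistency without proven gains in reliability, so try nearby cutoffs and curve lengths. Finally, test speed as a covariate, and keep step or stride slopes for literature comparisons.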